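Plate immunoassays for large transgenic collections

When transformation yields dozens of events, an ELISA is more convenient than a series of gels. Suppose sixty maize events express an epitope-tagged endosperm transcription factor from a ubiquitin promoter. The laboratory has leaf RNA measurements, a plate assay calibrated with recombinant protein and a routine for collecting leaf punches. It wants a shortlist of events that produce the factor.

An immunoassay measures only the protein that survived until harvest. A constitutive promoter supplies RNA widely, but a transcription factor may be cleared in leaves while persisting where it normally acts. Punches from a useful event can therefore read at background despite a perfect standard curve, and adding inhibitors to the extract will not help.

Begin by locating the native gene's peak, using an expression atlas or qPCR of wild-type organs. Here that probably means waiting for developing endosperm. Assay transgene-positive endosperm and leaves from a few events, with nontransgenic samples of each, and prepare standards in the matching control extract. Support for this sampling rule is narrow, so the pilot decides, and leaves are acceptable if they give reliable signal. Then measure all events in the chosen tissue at a single stage.

For leaves containing transcript but no measurable protein, isolate protoplasts and divide them between 50 µM MG132 and a DMSO control. Lyse portions immediately and after two and four hours. A rise confined to the inhibitor series suggests that the proteasome is removing the factor. Retain such events until their endosperm has been tested.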